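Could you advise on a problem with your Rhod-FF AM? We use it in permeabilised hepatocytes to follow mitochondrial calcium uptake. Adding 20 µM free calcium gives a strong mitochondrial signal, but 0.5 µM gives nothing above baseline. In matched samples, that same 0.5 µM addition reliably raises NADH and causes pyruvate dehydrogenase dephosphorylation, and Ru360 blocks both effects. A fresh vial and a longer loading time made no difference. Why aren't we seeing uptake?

The likeliest explanation is that Rhod-FF has too low an affinity for this experiment. Its Kd is about 19 µM, so a matrix rise to 1 µM occupies only around 5% of the dye, yet is enough to activate the dehydrogenases. Your Ru360-sensitive responses show that uptake is happening, and the 20 µM response shows that the dye works.

Switch to Rhod-2 AM, which has a Kd of about 0.6 µM. Start with 2 µM and 0.02% Pluronic F-127 for 30 minutes at room temperature, then wash and allow 30 minutes for de-esterification before permeabilising. Your existing filters will work. Keep the loading and illumination low, as Rhod-2 can buffer calcium and damage mitochondria.

Run EGTA-buffered steps of 0.1, 0.5, 1 and 2 µM free calcium, allowing several minutes each because uptake is slow near the uniporter's threshold. Include a Ru360 control, and finish with ionomycin and high calcium to find the maximum. A Ru360-sensitive rise at 0.5 µM would confirm the explanation.

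If Rhod-2 starts bright and barely changes, the mitochondria may have loaded with calcium during preparation, so wash and permeabilise in calcium-free medium with EGTA. If localisation is poor, try a matrix-targeted sensor such as CEPIA2mt in cultured cells. Keep Rhod-FF for large additions, which will saturate Rhod-2.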